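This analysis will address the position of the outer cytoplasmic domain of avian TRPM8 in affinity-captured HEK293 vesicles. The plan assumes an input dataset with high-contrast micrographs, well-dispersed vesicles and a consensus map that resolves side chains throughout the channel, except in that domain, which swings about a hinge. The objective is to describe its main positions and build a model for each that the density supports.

The existing particles will be analysed by focused classification. Further purification by size exclusion is warranted when affinity-captured TRPM8 vesicles give poor signal-to-noise, but these micrographs are clear and only one mobile domain is unresolved. A column would not remove that conformational variation.

We will mask the domain, classify in three dimensions using the consensus alignments, and refine each well-populated class separately. Models will be built only where the density supports them. If classification does not resolve the domain, we will stabilize one state and collect a new dataset.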